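A cell biologist would naturally expect healthy-looking cells with normal markers to differentiate. Yet pig airway cells expanded for many passages in ambient oxygen with the inhibitor Y-27632 nearly always fall apart at that step, for unknown reasons.

Similarly, Hydra treated with gadolinium display more of the surface cups that swallow fluid, but no detectable gain in dye-filled vesicles. Possibly the cups never close. In both, a promising appearance overstates what follows.

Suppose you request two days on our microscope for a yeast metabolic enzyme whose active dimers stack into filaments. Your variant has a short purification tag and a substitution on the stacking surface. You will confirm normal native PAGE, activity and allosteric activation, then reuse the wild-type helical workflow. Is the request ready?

Its checks all end before the most demanding step, so they can pass a sample that will fail there. Activity resembles the airway markers, and oligomer bands the cups: neither establishes long filaments in ice. In human cystathionine beta-synthase, an interface variant can pass all three checks yet appear almost wholly as dimers, which tracing would miss. For your enzyme, that is only a suspicion.

To settle it, we ask for a screen beside wild type at identical concentration and buffer. Bring melting temperatures too, because an altered interface and reduced stability are more useful warnings than your planned checks. Start with single-particle blob picking at dimer size, add a larger pick for tetramers, and leave helical symmetry off. We will add tracing if micrographs or reference-free classes show filaments.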